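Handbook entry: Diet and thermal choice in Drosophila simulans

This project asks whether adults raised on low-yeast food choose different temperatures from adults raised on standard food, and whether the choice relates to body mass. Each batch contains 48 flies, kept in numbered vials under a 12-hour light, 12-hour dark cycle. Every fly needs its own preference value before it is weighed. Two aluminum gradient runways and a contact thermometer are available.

Plan on one reading per fly, taken three minutes after release. A solitary fruit fly generally settles by then, and waiting 10–20 minutes gives much the same answer. Borrowing the 20–30 minutes used for groups would stretch this batch across most of the light period.

1. Validate the timing before the first batch. Support for it is limited and may not carry over to this species or diet. Compare 3, 10 and 20 minutes, starting with about a dozen flies each. Go longer only if the drift is large enough to affect the diet comparison. Watch for sluggish flies, because they can become trapped at the cold end.
2. Reserve the same two mid-afternoon hours for every batch. Flies tend to choose warmer places as their day advances, so long sessions mix clock effects with diet effects.
3. Calculate places per runway as window ÷ (trial + handling). With two minutes of handling, 120 ÷ 5 gives 24, so two runways cover the batch. If you need more places, add runways or days, which keeps the window narrow.
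4. Coat the walls and ceilings with Fluon so that flies stay on the metal. Set 18–30°C along each runway, and allow ten minutes for it to stabilize.
5. Hold the room near 25°C and 50–65% humidity with constant lighting, because the surroundings can alter the choice.
6. Alternate diets on each runway so that neither diet is tied to a time or an apparatus.
7. Release one fly and leave it alone for three minutes, since disturbance would make it move again.
8. Record the floor temperature where it sits. This is its preference, and tracking is needed only for questions about movement.
9. Return the fly to its numbered vial so that its mass can be matched, and recheck the gradient to catch any drift.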